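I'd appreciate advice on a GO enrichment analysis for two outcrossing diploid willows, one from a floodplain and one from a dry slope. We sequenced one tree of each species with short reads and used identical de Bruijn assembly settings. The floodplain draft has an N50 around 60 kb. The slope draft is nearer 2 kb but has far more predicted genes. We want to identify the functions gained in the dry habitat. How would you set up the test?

I would validate the gene lists first, because identical settings can succeed on one genome and shatter another. With heterozygosity of about 1% or higher, shattering can add perhaps half the genome's length in redundant scraps and drop real sequence. Enrichment would report those as gains and losses.

1. Derive each tree's expected haploid size and heterozygosity from raw-read k-mers.
2. Build several assemblies per tree, changing parameters by single increments.
3. Remap each tree's reads, remove duplicates, and measure depth and called SNPs per base. This is the deciding check. An oversized draft with depressed depth and heterozygosity has probably separated alleles. Select contiguous drafts that agree with expectations.
4. Reannotate, and count predictions without transcript or protein support.
5. Test enrichment between assemblies of the same tree, with a common 1 kb cutoff and false-discovery correction. Every hit is technical. Evidence from plants is lacking here, so this gauges your own exposure.

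Then compare species. Recheck the families driving each result, since even contiguous drafts can contain split alleles or merged paralogs. Merging raises both depth and heterozygosity.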